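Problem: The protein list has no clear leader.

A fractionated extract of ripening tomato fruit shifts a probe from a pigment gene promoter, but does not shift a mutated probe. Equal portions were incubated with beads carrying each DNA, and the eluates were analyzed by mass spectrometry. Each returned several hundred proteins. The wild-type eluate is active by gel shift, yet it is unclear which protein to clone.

Repeat the capture with a swap: move the supernatant from mutant beads onto fresh wild-type beads, and the supernatant from wild-type beads onto fresh mutant beads. The first round strips general DNA binders from both samples and draws the factor out of the control. With just one round, those binders dominate, and deleting everything seen on mutant beads may delete the factor.

**Conditions:** Use fractionated extract from the most active ripening stage, in gel-shift buffer with titrated poly(dI-dC). Match DNA loading, and allow about an hour in the cold per round. Wash the final beads alike, elute with rising salt, and analyze the active fraction beside its matching control. Favor enriched proteins with many spectra and distinct peptides, and assay them together as well as separately.

**Checks:** Support for the swap is limited and comes from flies, so follow your activity by gel shift throughout. If the first wild-type beads leave much behind, add beads or repeat that round in both arms. Of the final eluates, only the wild-type one should shift the probe.

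**Limits:** Do not use this fix if mutant beads substantially deplete the activity or two incubations destroy it.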